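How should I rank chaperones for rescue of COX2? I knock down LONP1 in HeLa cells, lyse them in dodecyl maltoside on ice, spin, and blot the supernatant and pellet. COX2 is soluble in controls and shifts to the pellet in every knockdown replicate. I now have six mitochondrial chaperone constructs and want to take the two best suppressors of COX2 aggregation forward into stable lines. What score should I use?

A pellet from a mild detergent lysate holds both resistant aggregates and material that is easily dispersed. For a membrane protein like COX2, the second kind can account for most of the band, so your ranking could reward constructs that just make COX2 easier to extract. Replicates and clean controls won't reveal this. First find out whether the shift survives sonication.

1. Lyse control and knockdown cells at 2 mg/mL protein in buffered saline with protease inhibitors and 1.5% dodecyl maltoside for 30 minutes on ice.
2. Reserve some input and halve each lysate. Sonicate one half in the detergent before spinning, starting with eight 5-second pulses on ice, without warming or foam. This is the decisive step, and sonicating the pellet in urea later cannot replace it.
3. Spin both halves at 20,000 × g for 15 minutes at 4°C and save the supernatants.
4. Wash the pellets twice with PBS, then mix vigorously for an hour in the original lysate volume of buffered 8 M urea with 1% SDS.
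5. Blot equal volumes and calculate pellet/(pellet + supernatant). Confirm that the fractions add up to the input, and report total COX2 separately.

Choose a power that leaves CLPX or TID1 in the knockdown pellet while extracting SOD2 and VDAC. If unsure, add pulses until the COX2 share plateaus with those controls intact. The evidence for this effect covers few proteins, so measure it in your own cells.

If the knockdown excess persists, rank constructs by how far they lower the sonicated share relative to empty vector. If it disappears while CLPX stays put, you have detergent-insoluble but sonication-sensitive COX2, with no demonstrated resistant aggregate to rescue. You can still rank the unsonicated shares, but call that rescue of extractability. Release does not show that COX2 is folded.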